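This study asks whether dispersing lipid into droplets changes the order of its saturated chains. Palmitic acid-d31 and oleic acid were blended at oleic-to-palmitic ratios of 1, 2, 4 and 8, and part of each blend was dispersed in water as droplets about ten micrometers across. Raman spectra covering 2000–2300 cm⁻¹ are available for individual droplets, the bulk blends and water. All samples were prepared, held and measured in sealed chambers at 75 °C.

The bulk fatty acid blends will serve as references. Such blends are unsuitable when the target is an ordered droplet in a palmitate-loaded cell, whose narrow C–D band they fail to reproduce, probably because they mix incompletely when dried. That case calls for DPPC-d62/DOPC standards. Our samples, however, stay above the melting point of palmitic acid, about 63 °C. Droplets and references are well-mixed liquids of the same ingredients, so phospholipid standards are unnecessary.

We will confirm that about ten positions in each bulk blend agree, then subtract the slope, normalize and average them to obtain a reference y. Each droplet will be fitted by least squares as αy + βb + γν + δ, using its parent blend for y. Here b is the water spectrum, ν is wavenumber, and α and β are nonnegative. Weak spectra will be excluded.

We will inspect residuals and compare peak position and width between droplets and bulk. A narrower band at lower wavenumber will count as greater order only if the difference exceeds the variation among replicate preparations.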